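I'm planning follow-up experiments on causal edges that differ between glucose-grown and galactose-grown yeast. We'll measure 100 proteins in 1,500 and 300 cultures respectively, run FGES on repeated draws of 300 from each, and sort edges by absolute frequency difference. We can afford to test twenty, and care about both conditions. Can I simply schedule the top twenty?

Before you book anything, notice that one ranking is serving two opposite questions, with the richer dataset cut down for both. Fewer observations mean fewer recoveries of a real edge. That weakens the signal when the edge belongs to the reduced group, but leaves it intact when it belongs to the other.

Your glucose-only edges will therefore score too low, and good candidates may miss their slots. You do screen out weak shared edges this way, but usually not enough to repay the loss.

Make two lists. Bootstrap galactose at 300 for both. For glucose-only edges, bootstrap glucose at 1,500 and take glucose minus galactose frequency. For galactose-only edges, subsample glucose to 300 without replacement and subtract the other way, which tends to tie or improve AUROC. With just twenty tests, precision matters, so try full-size bootstrapping for that second list too, in simulations at your sample sizes. Set a cutoff for each direction there, then fill the slots.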